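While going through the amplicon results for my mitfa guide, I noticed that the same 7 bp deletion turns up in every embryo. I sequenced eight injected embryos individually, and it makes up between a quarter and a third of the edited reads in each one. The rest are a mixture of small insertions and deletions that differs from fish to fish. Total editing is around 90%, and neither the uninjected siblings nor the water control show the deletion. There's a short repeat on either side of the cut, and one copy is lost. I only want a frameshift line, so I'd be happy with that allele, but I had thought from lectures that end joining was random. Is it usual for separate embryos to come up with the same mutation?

Yes, it's quite usual, and nothing here suggests a problem. You're seeing microhomology-mediated end joining. After Cas9 cuts, the ends are trimmed back, the two short repeats pair up, and repair removes one copy along with the bases between them. The local sequence favours that outcome, so it arises independently in many cells and embryos, and this pathway is particularly active in early zebrafish development. End joining is error-prone but far from random, and tools such as inDelphi can often predict the commonest alleles. Your clean controls and the differing minor alleles also argue against contamination or an inherited variant.

It's good news for your line, because a 7 bp coding deletion shifts the frame and you'll probably find it in several founders. I'd carry on as follows:

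1. Check that the deletion lies within the coding exon and gives a stop before or within the DNA-binding domain, so the product is unlikely to function.
2. Look at the injected larvae at two to three days. With 90% editing, many should have patchy or missing melanophores. Raise 30 to 40 healthy ones.
3. At about three months, outcross five to ten adults to wild type and genotype 16 to 24 embryos from each. Germlines are mosaic, so transmission won't necessarily match your read percentages.
4. Raise offspring from the best transmitters, fin-clip them, and confirm the exact allele by sequencing. Keep carriers from two founders if you can, which helps rule out unrelated mutations.
5. Incross the heterozygous F1 fish. About a quarter of their offspring should lack body melanophores while keeping pigmented eyes, as nacre mutants do.

For routine genotyping, an amplicon of 80 to 100 bp will resolve the deletion on polyacrylamide or a 4% high-resolution agarose gel. If you have nacre or casper fish, crossing founders to them gives a quick visual screen, since larvae inheriting a null allele will have no melanophores.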